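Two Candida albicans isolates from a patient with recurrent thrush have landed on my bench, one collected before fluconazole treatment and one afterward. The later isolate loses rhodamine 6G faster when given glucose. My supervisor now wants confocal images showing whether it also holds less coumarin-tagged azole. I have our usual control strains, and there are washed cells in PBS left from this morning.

Those leftover cells are tempting, but I'd probably get two black fields. Conditions that load rhodamine don't carry over to this azole, even with sugar added. It seems to build up visibly when cells are growing and making ergosterol, although that explanation is an inference.

So I'll set up overnights. Tomorrow they go 1:50 into YPAD for two hours on the 30 °C shaker, followed by two hours with 1 µM probe in that same broth. They won't touch PBS until washing and mounting. Before believing a dim later isolate, I need to see our susceptible control stained, most likely at the endoplasmic reticulum.

I also can't leave tubes waiting for the confocal. This label is a working drug, and it might make the more susceptible isolate leaky, exaggerating the very difference we expect. I'll keep the dose minimal, track both enantiomers over time if we have them, and pick a point before they part.

Each image gets mean background subtracted from mean cell signal, with results averaged across separate days. Resistance itself will need minimum inhibitory concentrations, because fluorescence doesn't reliably predict it.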